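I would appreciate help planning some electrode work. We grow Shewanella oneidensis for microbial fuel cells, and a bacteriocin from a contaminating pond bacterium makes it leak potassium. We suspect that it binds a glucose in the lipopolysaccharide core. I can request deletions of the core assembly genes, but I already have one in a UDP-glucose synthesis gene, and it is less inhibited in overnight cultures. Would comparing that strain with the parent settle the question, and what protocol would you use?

That pair alone could mislead you. Your mutant retains the enzyme that attaches glucose, so any remaining precursor could produce receptor. With colicin N in E. coli, a supply mutant can respond almost normally while the transferase mutant stays flat. That evidence is narrow, so check how your own strains behave.

First, sort the available genes into precursor suppliers, backbone transferases and branch modifiers. Request the glucosyltransferase deletion and one blocked earlier in the backbone. These are your candidate negative controls, ideally resistant by both growth and efflux. Expect that supply and branch mutants may respond.

Second, and most importantly, pilot every strain on the electrode at the dose and duration you will use. Overnight growth can make a mutant look either more or less responsive than it is over minutes. Calculate moles as molecules per cell times cell number, divided by Avogadro's number. A starting dose of 100 molecules per cell for five billion cells is 0.83 pmol. Confirm that this gives a clear signal in the parent.

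Third, suspend about five billion washed, mid-log cells in 6 ml at 30°C for Shewanella. Avoid high salt, which may block binding. Allow about five minutes for potassium reaccumulation, add bacteriocin one minute after the baseline steadies, and read every five seconds for seven minutes. Make an untreated recording of each strain too.

Fourth, zero the traces at addition and subtract untreated drift. Divide each mutant's corrected initial slope by the parent's, using at least three independent runs. Reserve the label non-responder for strains that match their untreated controls.

Finally, if your supply mutant responds, compare it with the glucosyltransferase deletion and measure the glucose left in its lipopolysaccharide before ruling that sugar out. Keep following growth as well, because cells with a flat trace can still stall for hours, which matters for your fuel cells.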